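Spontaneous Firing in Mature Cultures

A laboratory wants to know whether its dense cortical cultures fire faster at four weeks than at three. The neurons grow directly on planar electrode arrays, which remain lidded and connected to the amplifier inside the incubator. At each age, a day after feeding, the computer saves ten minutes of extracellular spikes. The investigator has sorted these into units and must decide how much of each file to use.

A hasty analysis that cut the opening minutes as recovery time would discard good data and make the rates of quiet neurons less certain. That precaution belongs to patch recording. There, the approach and seal mechanically start a calcium wave, and neighbors that join it remain unusually excitable for several minutes. Even cell-attached spike counts should then be postponed for five to ten minutes after the most recent seal.

These neurons, however, grew on their electrodes. No pipette approaches them, and starting a file neither indents a membrane nor directs fluid at it. The first minute is as usable as the last.

Use all ten minutes, subject to the ordinary checks for noise and sorting quality. Divide each unit's spike count by 600 seconds to obtain its rate in hertz. Summarize the rates within each culture, applying the same inclusion rule at both ages, and report the number of active units as well. Then compare each culture with itself across ages, treating cultures as the replicates, since units in one network are not independent.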